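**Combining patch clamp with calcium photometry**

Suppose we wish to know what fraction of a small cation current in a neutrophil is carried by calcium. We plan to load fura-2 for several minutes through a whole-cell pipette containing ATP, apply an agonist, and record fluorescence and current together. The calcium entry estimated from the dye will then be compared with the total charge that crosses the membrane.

This comparison requires that the measured charge belong to the cation channel. While the dye loads, however, the neutrophil's "swelling-activated" anion current is growing. Any further growth during the response adds charge without calcium, making the calcium fraction look too low. A bath 10 mOsm hypertonic does not stop the current, and even an anion as large as gluconate permeates, roughly one-sixth as well as chloride.

Amphotericin perforated patch leaves this conductance essentially dormant. The dye must then be loaded as its membrane-permeant ester, and spontaneous NADPH oxidase activity often contributes a depolarising current.

Quantitative flux measurements usually demand a high, known dye concentration, and therefore dialysis. In that case, gluconate should replace external chloride and most internal chloride, with pipette ionic strength maintained at 154 mM. The remainder calls for 100 µM NPPB, a proven inhibitor in chloride whose use in gluconate has been adopted through practice rather than controlled testing. Establish that it spares the agonist-evoked cation current, and have it in the bath before dye loading begins.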